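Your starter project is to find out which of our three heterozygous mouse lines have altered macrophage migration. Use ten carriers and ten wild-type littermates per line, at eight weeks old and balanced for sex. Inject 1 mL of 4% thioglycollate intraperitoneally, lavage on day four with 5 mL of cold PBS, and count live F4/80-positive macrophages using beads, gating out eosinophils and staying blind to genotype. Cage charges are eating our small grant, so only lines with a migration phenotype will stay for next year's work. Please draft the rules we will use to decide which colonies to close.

Closing a colony is hard to undo, so I need to know what a normal count would actually exclude. Littermates, balanced sexes and blinding take care of most background and handling bias. Beads make the counts absolute, and removing eosinophils deals with the obvious F4/80 contaminant. Lavage recovery will vary, but probably without regard to genotype.

The greater risk lies in the dose and timing. A millilitre of 4% thioglycollate is a powerful stimulus, and four days is a long time to reach the cavity. By then, accumulation is probably near its plateau and reflects survival, retention and the size of the inflammatory response as well as entry. Cells migrating at half speed might have caught up, particularly in heterozygotes with one working allele. During the first day, while monocytes are still pouring in, the same defect should be much easier to see. I cannot tell whether any line behaves this way, but we could discard exactly the phenotype we want. Conversely, a low count could simply mean that fewer monocytes were circulating.

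Precision matters too. If counts vary by about 30% between mice, ten per group gives a confidence interval of roughly 28% either side of the difference. A nonsignificant result could therefore conceal a worthwhile effect, and the rules should rest on intervals.

I propose running day four as planned, but closing nothing on that result alone. Each line will also get an 18-hour cohort of the same size, counting Ly6C-high, Ly6G-negative monocytes in lavage and blood. A line stays if early recruitment clearly differs from littermates without a matching difference in blood. It closes if the intervals at both times exclude a 30% change, or if blood numbers explain the difference. Lines that are inconclusive, or altered only on day four, will have sperm frozen before closure and be recorded as unresolved, which ends their cage charges without losing the allele.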